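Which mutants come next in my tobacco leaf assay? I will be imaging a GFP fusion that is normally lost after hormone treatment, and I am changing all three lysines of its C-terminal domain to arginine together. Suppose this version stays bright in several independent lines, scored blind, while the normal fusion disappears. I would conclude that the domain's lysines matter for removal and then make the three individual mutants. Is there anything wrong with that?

Nothing is wrong with it. The result that misleads in this kind of mapping is a block mutant that disappears normally. With histone H1.1 in Arabidopsis female spore mother cells, a large folded-domain block is depleted like wild type although one of its substitutions alone causes persistence. People who discard a domain on that evidence lose a real site.

In your scenario the mutant stays bright while the control disappears. The stabilizing effect is in plain view, so it has not been hidden, whatever the mechanism of hiding might be elsewhere. You are also keeping all three candidates. A multi-site mutant that persists is an informative positive, and subdividing it is the normal next move.

Make the three individual lysine-to-arginine mutants in the same vector. Give them the same hormone treatment alongside the normal fusion and the triple mutant, and score them blind in several independent lines as before. Take the triple mutant's persistence as your evidence that these lysines matter for normal removal, and go ahead with the three singles to find which one accounts for it.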